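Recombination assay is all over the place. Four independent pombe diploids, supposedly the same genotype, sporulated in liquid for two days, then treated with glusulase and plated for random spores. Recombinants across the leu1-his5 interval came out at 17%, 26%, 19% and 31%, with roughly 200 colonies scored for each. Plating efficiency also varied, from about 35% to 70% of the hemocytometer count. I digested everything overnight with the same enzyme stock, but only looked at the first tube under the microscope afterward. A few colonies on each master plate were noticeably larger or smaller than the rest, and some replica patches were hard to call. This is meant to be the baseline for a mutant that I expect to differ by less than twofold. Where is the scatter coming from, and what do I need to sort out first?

My best bet is uneven digestion, leaving diploid cells or clumped spores that would explain the odd colonies and ambiguous patches. Sampling alone gives about ±6 percentage points (95%), so your spread probably needs more than chance.

- Check all four tubes microscopically first. If cells or asci remain, redigest with fresh glusulase, treat with 30% ethanol for 30 minutes, wash and disperse.
- Restreak odd colonies on phloxine B, where diploids are darker pink. Surviving diploids score Leu+ His+, so also check whether reciprocal classes are equal.
- Retest ambiguous patches from single colonies, since dropping them biases the result.

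Then repeat with similar, well-sporulated cultures, scoring about 500 colonies each, with the mutant alongside. If scatter persists, verify the diploids' genotypes or cross haploids directly on SPA.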